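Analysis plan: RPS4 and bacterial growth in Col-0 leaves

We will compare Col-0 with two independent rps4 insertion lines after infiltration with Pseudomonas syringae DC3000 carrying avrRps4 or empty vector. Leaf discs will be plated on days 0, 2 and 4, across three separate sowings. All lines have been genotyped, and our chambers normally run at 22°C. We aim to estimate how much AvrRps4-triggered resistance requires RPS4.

The conventional comparison at 22°C alone could return no difference even if RPS4 matters greatly. At that temperature, backup resistance, partly due to Columbia's SNC1, can keep a knockout as resistant as wild type. Two degrees more can leave it fully susceptible.

Our primary estimate will therefore come from plants grown and infected at 24°C. Because this effect has not been consistent between laboratories, a matched 22°C set will check it here. We will record canopy temperature and keep light and humidity equal.

For each line, sampling day and temperature, protection will equal mean log10 CFU with empty vector minus mean log10 CFU with avrRps4. The nonredundant RPS4 contribution will equal Col-0 protection minus mutant protection, and must recur across sowings.

A run without Col-0 protection will prompt checks for overheating or assay failure. If all lines are equally well protected, we will retest slightly warmer before proposing fixed redundancy, staying below 28°C, where wild-type resistance is expected to fail. Every estimate will be labeled with its accession and temperature.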